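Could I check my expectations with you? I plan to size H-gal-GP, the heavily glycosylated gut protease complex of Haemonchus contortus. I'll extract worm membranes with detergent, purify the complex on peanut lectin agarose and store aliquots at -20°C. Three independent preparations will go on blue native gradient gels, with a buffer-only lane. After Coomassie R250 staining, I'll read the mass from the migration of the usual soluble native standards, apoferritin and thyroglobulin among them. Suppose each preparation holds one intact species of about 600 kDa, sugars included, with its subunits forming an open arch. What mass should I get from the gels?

You should expect an apparent mass well above 600 kDa. My rough guess is 750 kDa to 1 MDa or more, with the band at or above thyroglobulin, although the size of the error can't be predicted closely.

I'm thinking about what the gel actually measures. In a gradient, a complex slows as the pores approach its own dimensions, so its position mostly reflects its effective size. Converting that to mass works when sample and standards pack a similar mass into a similar volume. Your standards are fairly compact soluble proteins, whereas an open arch spans much more space for the same mass and will be held back earlier.

The sugars push the same way. You have counted their mass in the 600 kDa, but glycan chains are extended and hydrated, so they add more bulk than the same mass of folded protein. They also bind Coomassie poorly, leaving the complex with less of the charge that drives it through the gel. And since it comes from membranes, any detergent, lipid and dye held on hydrophobic patches will enlarge it further. I can't see anything likely to offset all that.

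Would the three preparations reveal the error? They won't, because each has the same shape and glycosylation. You should see one reproducible, perhaps broad, band in the same misleading position, and the buffer lane has no bearing on the calibration. The danger is that a reading near 1 MDa could tempt you to propose extra subunits or a dimer.

I'd still run the gels to check homogeneity, and report the result as an apparent mass against soluble standards. For the real mass, use size-exclusion chromatography with multi-angle light scattering, accounting for glycan and bound detergent, or mass photometry if the detergent background allows. Neither relies on migration matching that of globular standards.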